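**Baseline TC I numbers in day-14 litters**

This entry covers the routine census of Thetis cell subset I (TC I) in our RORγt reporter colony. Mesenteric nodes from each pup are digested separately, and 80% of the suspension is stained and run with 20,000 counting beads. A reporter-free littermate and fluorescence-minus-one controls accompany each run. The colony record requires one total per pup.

1. Begin with living CD45+ singlets to limit the analysis to individual leukocytes.
2. Clear other lineages by rejecting Siglec-F-high cells and any expressing TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C.
3. Reject CXCR6+ cells, which include lymphoid tissue inducers.
4. **Retain MHCII-high cells at every level of RORγt signal.** TC I express this factor weakly, so the conventional reporter gate drops almost half. Fate mapping with RORγt-Cre misses most of the same cells.
5. Gate NCAM1+ cells using the fluorescence-minus-one tube, which excludes conventional dendritic cells. All remaining events count as TC I.
6. Multiply those events by (20,000 ÷ beads acquired) and divide by 0.8 to account for unacquired and unstained material.
7. Set the reporter threshold on the littermate and examine the final gate. Roughly half should be positive, and values near 100% suggest an inherited RORγt gate.
8. Enter both reporter fractions with the total, because expression can shift independently of cell number.

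Other ages, sites, reporters and inflamed animals need separate validation, ideally by sequencing the reporter-negative cells.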